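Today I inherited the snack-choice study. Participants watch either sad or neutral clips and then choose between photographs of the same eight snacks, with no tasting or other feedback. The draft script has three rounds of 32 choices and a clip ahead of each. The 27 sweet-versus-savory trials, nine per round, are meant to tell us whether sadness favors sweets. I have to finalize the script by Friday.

I need those 27 trials to fall where mood has most influence on choosing. Another clip may make people report sadness again while their choices respond much less, so nine per round could sacrifice a third to a half of our effect. I will put all 27 in round one, alongside five necessary fillers, and register that round's group difference as primary. Everything secondary can wait. The decline is not firmly established, so I will inspect pilot choices round by round. Good sadness ratings would not tell me that the behavioral effect had lasted.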